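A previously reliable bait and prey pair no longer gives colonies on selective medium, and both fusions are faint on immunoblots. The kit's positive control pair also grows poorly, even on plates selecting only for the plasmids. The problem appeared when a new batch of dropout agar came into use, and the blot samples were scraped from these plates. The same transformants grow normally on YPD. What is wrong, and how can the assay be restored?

The new dropout agar is almost certainly at fault. Poor control growth on plates selecting only for the plasmids means the medium isn't supporting the cells, and starved cells would explain the faint blots. YPD growth fits this, although it doesn't prove that the plasmids are retained.

The likely faults, in order, are these:

- A nutrient is missing or the wrong dropout mix was used. Check the label against the strain's requirements, including adenine, histidine, uracil and methionine.
- The nitrogen base lacks ammonium sulfate. Use either 6.7 g/l of the complete form, or 1.7 g/l of the ammonium-free form plus 5 g/l ammonium sulfate.
- Preparation went wrong through omitted glucose, overheating or incorrect pH. Adjust to pH 5.8, autoclave for 15 minutes and add separately sterilized glucose to 2%.

Remake the plates with the old lot or borrowed ingredients, and streak the control on both batches. Good growth within three days on the replacement alone confirms the diagnosis. To identify the culprit, swap one ingredient at a time. If both batches fail, retransform a fresh culture from the frozen strain stock.

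Restart the assay with fresh transformants or glycerol stocks, and repeat the blots from mid-log cultures in selective liquid medium made with proven ingredients. There is no reason to rebuild the constructs. Testing each future batch with the control pair will catch this early.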